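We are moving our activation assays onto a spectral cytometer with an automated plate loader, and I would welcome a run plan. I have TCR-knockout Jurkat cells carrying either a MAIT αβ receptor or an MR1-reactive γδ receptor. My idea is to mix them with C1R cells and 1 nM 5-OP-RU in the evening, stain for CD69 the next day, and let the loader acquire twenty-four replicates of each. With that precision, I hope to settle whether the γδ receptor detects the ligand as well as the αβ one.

Spend those wells on a dose series, and stop the coculture at about 4 hours. In Jurkat cells stimulated with C1R cells, receptors of these kinds can give the same CD69 overnight at 1 nM despite a roughly tenfold gap in early sensitivity. A better cytometer and more replicates would only measure that match more precisely.

1. Before the run, check surface CD3 and MR1 tetramer binding on each line, so you know that both receptors are displayed and bind.
2. The evening before, coat control wells with OKT3 at 1:100 and leave them at 4 °C. Wash them three times before use.
3. In the morning, give the C1R cells 5-OP-RU at concentrations spanning 0.0001 to 1 nM.
4. Plate 50,000 C1R cells with 100,000 T cells, using three wells per dose and line. Add TCR-knockout cells as the negative control.
5. At the same time, seed 250,000 T cells into each coated well. Anti-CD3 triggers them without ligand recognition, so comparable responses rule out a line that just signals poorly.
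6. Harvest everything at 4 hours, including the anti-CD3 wells. Wash in PBS and stain with antibodies to CD20, CD69 and CD3ε at 1:300 each, along with a viability dye.
7. After unmixing, select live single cells lacking CD20, which removes the C1R cells. Export the CD69 mean fluorescence intensity and draw a dose curve for each receptor.

It is not settled whether the overnight match comes from CD69 levelling off with time or only from a saturating dose. Reading early covers both possibilities, whereas an overnight titration would help only with the second.

Schedule the loader for a same-day run. Pick a CD69 intensity that both curves cross while rising, divide the γδ dose at that intensity by the αβ dose, and report that fold difference as your answer.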